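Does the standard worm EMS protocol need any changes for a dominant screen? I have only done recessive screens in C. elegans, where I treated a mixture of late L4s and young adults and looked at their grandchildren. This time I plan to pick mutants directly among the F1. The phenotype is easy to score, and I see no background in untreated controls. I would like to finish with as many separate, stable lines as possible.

Yes. Treat the parents as young larvae, ideally around L2.

EMS leaves ethylated guanines that do not necessarily mispair at the next replication. A permanent mutation may appear several divisions later. With old parents, that can be during the F1's own embryonic development, so the tissue you score can be mutant while the germline is not. After adult treatment, most of your fertile picks may fail to breed true. In a young larva, the germline still has many divisions ahead in which to fix the change.

1. Bleach gravid worms, let the eggs hatch overnight without food, and feed the arrested L1s together. This keeps older animals out.
2. Apply EMS about 16–24 hours after feeding at 20°C. The larvae should be roughly a third of adult length. A pale vulval crescent means they have reached L4. For a slow strain, find the first molt by watching for a pause in pumping and movement. L1 through L3 will do, but avoid even eggless adults.
3. Split the parents among many plates and search repeatedly across the whole brood.
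4. Single several hits from each positive plate, as some will be sterile. Count only one line per plate as independent.
5. Score every candidate's progeny. Heterozygotes give about three-quarters mutants, occasional homozygotes give all mutants, and probable mosaics give none.
6. Divide candidates with mutant F2 by fertile candidates. If the fraction is low, treat earlier.

You might fear jackpots, since immediate fixation in one of an L1's two germ cells would affect a quarter of its brood. Delayed fixation usually keeps clusters far smaller, often to a few animals. L1 treatment can cost roughly a third of the brood, though.

The evidence is limited, and mosaicism is inferred from failed transmission. Adults are clearly worse, the L4 penalty is milder and less certain, and L2 may be no better than L1 or L3. To check in your strain, compare stages by independent heritable lines per treated parent.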